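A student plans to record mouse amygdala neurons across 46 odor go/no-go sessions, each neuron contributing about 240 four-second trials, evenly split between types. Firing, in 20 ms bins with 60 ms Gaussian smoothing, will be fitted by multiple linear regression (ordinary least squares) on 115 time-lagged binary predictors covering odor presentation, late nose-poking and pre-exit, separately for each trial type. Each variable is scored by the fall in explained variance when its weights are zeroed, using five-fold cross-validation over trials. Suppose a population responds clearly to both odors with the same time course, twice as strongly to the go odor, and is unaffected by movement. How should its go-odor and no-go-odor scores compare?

From the neuron's side, each trial brings an odor, a rise in firing with a fixed time course, and a return toward baseline. The mouse then lingers or leaves, but this cell is indifferent to both. Its response is locked to the odor, so the odor predictors can capture it, and movement weights should average near zero even where the periods overlap.

The unregularized fit could still mistake chance spikes for signal. Each neuron supplies about 48,000 bins, however, and although smoothing leaves roughly a few thousand to ten thousand independent values, that far exceeds 115 weights. Each odor lag is informed by about 96 training trials. Neighboring weights may be noisy, but they are removed as a block and scored on held-out trials, where fitted noise earns no credit. Overfitting would matter for responses near the detection limit, which these clear responses are not.

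The remaining consideration is scale. Zeroing a variable's weights leaves its response in the residual, where it is squared. With equal trial numbers and identical time courses, doubling the response above baseline quadruples the added squared error.

Both odor scores should therefore be positive, with the go score clearly larger, roughly four times the no-go score when expressed against the same total variance, and the movement scores near zero. If each trial type is instead normalized to its own variance, the ratio will be smaller, but go should still lead. The analysis should correctly recover an odor-driven population that favors the go odor.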